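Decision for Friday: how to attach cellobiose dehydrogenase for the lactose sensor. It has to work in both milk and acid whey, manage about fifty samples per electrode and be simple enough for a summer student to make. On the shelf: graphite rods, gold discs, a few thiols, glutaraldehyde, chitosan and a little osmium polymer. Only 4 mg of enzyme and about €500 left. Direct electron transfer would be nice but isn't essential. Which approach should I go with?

Go with the osmium polymer on graphite. It wires enzyme in any orientation, and a crosslinked film has the best chance of lasting fifty samples. Buy some poly(ethylene glycol) diglycidyl ether (PEGDGE) as the crosslinker and a lactose kit for validation.

Wet-polish a 3 mm rod on fine emery paper, rinse it and insulate the sides. As a starting recipe, mix 2 µL of enzyme (10 mg/mL), 2 µL of polymer (10 mg/mL) and 1 µL of fresh PEGDGE (2.5 mg/mL) on the tip. Cure overnight at room temperature, then soak in buffer. At 20 µg each, you have enzyme for 200 electrodes.

Dilute both milk and whey about 1,000-fold in 0.1 M acetate at pH 5, or a buffer nearer your enzyme's optimum. This removes their pH difference, limits fouling and brings lactose to roughly 0.14 mM. Measure with steady stirring, about 100 mV above the polymer's midpoint potential, and run a standard every five samples.

Try fifty samples on one electrode early on. If the response fades along with the osmium peaks, the film is probably shedding, so add a thin chitosan overcoat.

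If the polymer runs out, adsorb the enzyme on graphite under lightly glutaraldehyde-crosslinked chitosan, accepting smaller, direct currents. Thiol-modified gold is only worth the extra preparation for mechanistic work.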